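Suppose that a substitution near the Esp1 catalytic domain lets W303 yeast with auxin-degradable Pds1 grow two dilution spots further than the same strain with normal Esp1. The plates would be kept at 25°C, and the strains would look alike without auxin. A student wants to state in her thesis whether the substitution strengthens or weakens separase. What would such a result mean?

Start from what sets the growth of a spot. Securin helps separase reach the nucleus and also inhibits it, so its loss could in principle leave either too little activity or too much. A stronger allele would relieve the first condition, and a weaker allele would relieve the second. Rescue alone therefore has no direction, and assuming that the degron is a null merely guesses at one.

To find the direction, apply a change whose sign is known. Introduce centromeric wild-type ESP1 or empty vector, grow under selection, and spot ten-fold dilutions at 25°C with and without 500 µM indole-3-acetic acid. Harm confined to auxin means that growth falls as activity rises. Rescue would instead point to a shortage, and no response would permit no inference.

In W303 at this temperature, expect harm, because the depleted cells have excess separase activity. It follows that better growth suggests lower activity, although changed binding or localization could look the same. With that control result in hand, she should write that the substitution probably weakens separase.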